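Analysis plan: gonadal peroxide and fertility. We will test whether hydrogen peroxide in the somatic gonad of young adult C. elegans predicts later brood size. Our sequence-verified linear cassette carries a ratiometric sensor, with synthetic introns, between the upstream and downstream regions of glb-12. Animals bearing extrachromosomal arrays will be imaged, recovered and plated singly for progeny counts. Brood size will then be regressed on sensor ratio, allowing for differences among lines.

The regression requires signal from the somatic gonad, where glb-12 flanks drive expression only if the native introns are present. Synthetic introns cannot replace them, so the cassette alone could leave us analyzing background.

We will therefore inject the cassette at 50 ng/µL with a marker and three purified genomic PCR products, covering intron 1, introns 2–3 and intron 4, each at 2–6 ng/µL. Because this remedy is unquantified, we will check several lines against fragment-free lines and a full genomic reporter. Only animals with clear somatic gonad fluorescence will enter the model.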